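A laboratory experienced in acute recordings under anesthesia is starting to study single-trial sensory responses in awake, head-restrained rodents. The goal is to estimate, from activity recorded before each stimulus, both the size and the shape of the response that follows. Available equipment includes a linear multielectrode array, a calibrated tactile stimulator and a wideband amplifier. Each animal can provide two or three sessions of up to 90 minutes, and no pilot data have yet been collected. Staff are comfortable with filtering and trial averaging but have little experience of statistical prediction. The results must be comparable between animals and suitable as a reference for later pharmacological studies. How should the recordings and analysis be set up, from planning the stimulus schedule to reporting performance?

Pilot two animals, then fix the protocol. After one to two weeks of habituation, record across layers, aligning depths by current source density. Save continuous wideband data, stimulator output and whisker video.

Deliver about 800 identical, half-maximal stimuli at random 3 to 5 second intervals, interleaving 150 blanks. This takes roughly an hour.

Using one channel near layer 4, describe each response's first 100 ms by amplitude and two or three principal components. Predict these by ridge regression from prestimulus voltage, slope and log band powers, filtered causally. The 1–5 Hz over 1–50 Hz synchronization ratio used under anesthesia can miss faster waking differences, so if you include it, tune the numerator per recording, trying upper limits from 5 to at least 40 Hz. Hold out ten contiguous blocks in turn, fitting components, bands and penalties on training data only.

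Report held-out R² and bands per animal, separately for size and amplitude-normalized shape, against shifted-trial controls. Blanks show how much is merely background continuing. Repeat sessions, ideally with vehicle, establish the variability a drug effect must exceed.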